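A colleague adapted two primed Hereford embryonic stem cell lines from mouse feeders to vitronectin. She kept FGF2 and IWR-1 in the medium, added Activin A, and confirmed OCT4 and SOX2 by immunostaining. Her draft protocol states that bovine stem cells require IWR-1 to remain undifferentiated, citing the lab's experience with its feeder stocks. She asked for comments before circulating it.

The draft risks mistaking a need created by feeders for a property of the cells. IWR-1 probably counters feeder WNT, and her vitronectin cultures have never gone without it. She should carry both lines for four to five passages with 2.5 µM IWR-1, 3 µM of the WNT agonist CHIR99021, both or neither, then stain again. Only CHIR99021 alone should erase the markers, as should parallel withdrawal on feeders. Because other groups report mixed outcomes, she must check this herself, and keep IWR-1 if the arm with neither compound fails.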